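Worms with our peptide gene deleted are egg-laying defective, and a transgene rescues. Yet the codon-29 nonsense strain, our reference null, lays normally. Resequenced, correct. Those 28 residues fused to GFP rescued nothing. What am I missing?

Your nonsense strain probably isn't null. My best bet is that the first 28 residues are active and GFP inactivated them, by blocking a needed free end, processing or secretion. Even a small tag can disable a peptide this short, so test them with nothing attached. Check whether a predicted mature peptide lies within them.

Otherwise, translation may restart downstream, splicing may skip the stop, or readthrough may supply enough peptide.

In the deletion strain, compare your rescuing transgene with three untagged derivatives: residues 1 to 28 alone, the whole gene carrying the nonsense mutation, and that mutant with a frameshift just after the start codon to eliminate the fragment. Score several lines each. Rescue by the fragment but not the frameshifted gene settles it. If only the nonsense gene rescues, suspect readthrough or splicing around the stop. If the frameshifted one also rescues, suspect a downstream start, another isoform or a functional RNA, and begin with RT-PCR.

Meanwhile, use the deletion as your reference null.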